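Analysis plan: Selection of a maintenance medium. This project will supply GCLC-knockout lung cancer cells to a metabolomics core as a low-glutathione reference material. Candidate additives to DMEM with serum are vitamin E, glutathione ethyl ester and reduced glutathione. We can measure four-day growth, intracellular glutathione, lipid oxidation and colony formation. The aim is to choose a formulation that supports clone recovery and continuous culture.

**Reference condition.** Clones will be derived in fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol, then confirmed by sequencing and immunoblotting. In pancreatic lines, GCLC loss causes predominantly apoptotic death, which vitamin E does not prevent, and the ethyl ester is an unreliable source of intracellular glutathione.

**Primary outcome.** We will seed 1,000–3,000 knockout cells per 60 mm dish and calculate colonies divided by cells seeded on days 10 and 17. Each candidate will be judged against the reference.

**Secondary outcomes.** Four-day growth will not decide the choice, because it makes glutathione alone appear sufficient when almost no colonies would follow. Intracellular glutathione will not decide it either, since levels remain low despite successful rescue.

**Applicability.** Published experience is mixed, and lung cells may differ. We will therefore track viability and BODIPY C11 oxidation for 96 hours after withdrawal, comparing no additive, the reference, 10 µM vitamin E and 20 µM Q-VD-OPh, with a ferroptosis-positive control. Rising lipid peroxides together with vitamin E rescue will prompt us to add ferroptosis protection.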